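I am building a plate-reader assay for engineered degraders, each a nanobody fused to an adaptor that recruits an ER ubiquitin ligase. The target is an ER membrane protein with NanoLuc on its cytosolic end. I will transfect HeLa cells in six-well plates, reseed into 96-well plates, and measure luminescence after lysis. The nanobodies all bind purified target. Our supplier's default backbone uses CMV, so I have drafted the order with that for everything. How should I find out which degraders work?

Change one item before ordering: put the NanoLuc target under a weaker promoter, such as SFFV U3. The degraders can stay under CMV. They all borrow the cell's limited ubiquitination and extraction machinery, so a heavily produced target may remain bound yet largely intact. Your reader would then score a good degrader as a failure, even at a higher degrader dose. Diluting a CMV target plasmid is less dependable, because the well average can fall while some cells remain swamped.

When the plasmids arrive, verify that the new promoter lowers expression. Then fix the target level first. Start with a range of 50 to 500 ng in each six-well transfection, at constant total DNA. Take the dimmest condition that stays reproducibly above background, allowing room for signal loss. NanoLuc is sensitive enough that brightness need not be a goal.

With that settled, run a dose series of each degrader. Avoid simply taking the maximum, since a large excess can eliminate ordinarily resistant proteins and obscure selectivity.

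In parallel wells, express an unrelated NanoLuc fusion from the target's backbone. After subtracting background, let T be target luminescence with degrader divided by that without, and let C be the equivalent control ratio. Report T/C as the fraction remaining.

Repeat this measurement at neighboring target doses. If T/C decreases with less target, go lower until it is steady. Include an established effector and sensitive substrate pair before declaring any failure. Then follow promising degraders with a chase, since reduced light alone does not establish turnover. Surface staining is no substitute, as it can miss destruction of newly made protein.

The case for switching promoters is qualitative and limited to one effector and substrate family, and saturation was not measured directly. Some CMV targets degrade well, which your dose comparison can reveal. Order one CMV target anyway for pull-downs, where persistent complexes help you demonstrate binding, though not degradation.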